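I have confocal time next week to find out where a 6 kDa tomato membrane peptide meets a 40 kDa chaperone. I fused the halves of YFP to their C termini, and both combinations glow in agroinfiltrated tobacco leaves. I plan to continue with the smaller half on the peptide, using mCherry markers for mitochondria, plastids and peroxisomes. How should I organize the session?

Bring both combinations, because they may be glowing in different organelles. Even the 9 kDa cYFP outweighs your peptide, and size does not reliably predict which fragment will obstruct targeting.

Infiltrate six mixes, covering each combination with each marker, plus negative and single-fluorophore controls. Use OD600 0.1 per strain and view live leaves on day three. Score the combinations separately in about ten regions, using Pearson and thresholded Manders coefficients with Costes randomization. Confirm co-movement by time-lapse imaging, and complete three experiments.

Before naming a location, repeat with the peptide tagged at its N terminus and with a range of inoculum densities. Either change can move the signal. Add ER and Golgi markers for anything unmatched, and image each protein alone with full-length YFP to look for partner-dependent relocation.

Report every pattern. If an organelle disappears in one arrangement, mutate the suspected targeting signal while tagging the opposite end. Losing that organelle again supports masking. Seek confirmation by immunolocalizing the untagged peptide.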